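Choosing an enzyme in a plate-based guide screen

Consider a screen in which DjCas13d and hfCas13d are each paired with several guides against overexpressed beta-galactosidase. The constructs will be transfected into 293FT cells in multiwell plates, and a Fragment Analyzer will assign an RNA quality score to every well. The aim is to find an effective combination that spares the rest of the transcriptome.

RNA quality scores mainly describe ribosomal RNA, and ribosomal integrity is a poor guide to these enzymes. When the target is abundant, DjCas13d changes the expression of hundreds of genes without breaking rRNA. hfCas13d changes far fewer, yet their traces are usually alike. hfCas13d can even fragment rRNA and appear inferior, although this behavior is so far known with just one guide. Scoring more wells cannot correct either error.

Build an untargeted fluorescent reporter into the screen instead, for example mCherry joined to each enzyme through a 2A peptide. Transfect equal plasmid amounts and include non-targeting wells for both enzymes. At 48 hours, confirm knockdown and express each well's fluorescence loss as a percentage of its own enzyme's control. Some guides lower mCherry with hfCas13d as well, so the size of the decline is what counts.

This ranking applies to overexpressed targets, and screens against endogenous genes should use RNA-seq directly. Here, shortlist the effective combination with the smallest decline, and base final acceptance on triplicate RNA-seq against its non-targeting control, at about 25 million reads per sample.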